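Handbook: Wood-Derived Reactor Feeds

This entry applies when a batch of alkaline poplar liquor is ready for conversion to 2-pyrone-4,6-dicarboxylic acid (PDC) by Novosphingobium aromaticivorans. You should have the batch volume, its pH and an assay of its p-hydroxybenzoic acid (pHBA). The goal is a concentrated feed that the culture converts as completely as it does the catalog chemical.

1. Extract at pH 5.5, using two equal volumes of ethyl acetate in turn. Avoid drying down a pH 2 extract, whose additional acids can quadruple base demand and make the feed inhibitory despite its extra aromatics.
2. Wash the solvent with plain water, one-eighth volume at a time, about twenty times, replenishing ethyl acetate as it shrinks. Keep the washes, because they collect pHBA and leave colored matter behind. Assay them to verify recovery.
3. Reduce the washes to about 75 mM pHBA and neutralize with ammonium hydroxide, which the cells tolerate better than sodium hydroxide.
4. Record the ammonium-to-pHBA molar ratio before releasing any batch, because a pHBA assay alone hides the salt load. Batches well above 1 need further cleanup or dilution.
5. Multiply that ratio by the planned pHBA concentration, normally 45 mM with 50 mM glucose, and add the net ammonium from pH control. Conversion starts to decline beyond roughly 100 mM.
6. Dose gradually, holding reactor pHBA under 20 mM to avoid incomplete conversion. This procedure has little replication, so monitor every run for leftover pHBA and protocatechuate.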